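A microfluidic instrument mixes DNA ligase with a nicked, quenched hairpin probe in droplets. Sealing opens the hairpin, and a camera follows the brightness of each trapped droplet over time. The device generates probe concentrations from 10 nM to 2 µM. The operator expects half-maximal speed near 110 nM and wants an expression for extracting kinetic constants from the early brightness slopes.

Brightness reports opened probe, so slope = c × v, where c is sealed minus nicked signal per nM, only while fluorescence keeps pace with sealing. If concentrated probe responds late, slope/c underestimates v and mimics inhibition, in droplets as in wells. Therefore fit v = Vmax[S]/(Km + [S]) using droplets concentrated below the onset of lag, provisionally 10–225 nM, although that barely doubles Km. An onset near 300 nM is poorly established, so inspect your own traces. Add an inhibition term only if product amounts also decline on a gel using quencher-free substrate.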